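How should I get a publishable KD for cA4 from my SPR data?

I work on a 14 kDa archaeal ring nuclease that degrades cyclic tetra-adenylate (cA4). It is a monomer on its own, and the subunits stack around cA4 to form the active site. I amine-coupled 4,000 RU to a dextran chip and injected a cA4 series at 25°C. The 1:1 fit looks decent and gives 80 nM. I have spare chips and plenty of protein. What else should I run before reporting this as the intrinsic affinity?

Best answer: Most people would run replicates and report the fit, but replicates would repeat a likely bias. Crowded, randomly coupled subunits can assemble into active enzyme and cut cA4. The weakly bound products leave, and the software counts that as dissociation. Although sandwiching the ligand sounds as if it should tighten binding, expect your number to be too weak.

With fast product release, KD,app ≈ (koff + f × kcat)/kon, where f is the fraction of bound ligand in active oligomers. The error factor is 1 + f × kcat/koff, so for a tight binder even slow cleavage can inflate KD by tens of times.

The density series matters most in the following procedure.

1. Obtain a non-cleavable analogue, using fully 2′-fluoro cA4 if the ribose 2′-OH is the nucleophile. Confirm by HPLC that it survives your enzyme.
2. Make about six surfaces by coupling twofold protein dilutions from 1 µM to 30 nM. Check that Rmax = immobilised RU × ligand mass/protein mass stays measurable.
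3. Run both ligands on each, using single-cycle kinetics with threefold steps from 0.1 to 200 nM, 120 s injections and 600 s dissociation.
4. Plot the 1:1 KD against immobilised RU. Turnover is indicated if the cA4 value drops as density drops while the analogue's holds steady. If both move, investigate avidity or mass transport.
5. Report the low-density cA4 plateau, checking that the analogue agrees. If signal disappears first, give an upper bound and use the analogue as a surrogate, noting that fluorination may alter binding.
6. Cross-check by tethering through a single biotin on the stacking face opposite the pocket, which should obstruct assembly.

The evidence for this rests on one protein, with on-chip cleavage inferred, so let these controls establish your own error instead of dividing by a borrowed factor.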